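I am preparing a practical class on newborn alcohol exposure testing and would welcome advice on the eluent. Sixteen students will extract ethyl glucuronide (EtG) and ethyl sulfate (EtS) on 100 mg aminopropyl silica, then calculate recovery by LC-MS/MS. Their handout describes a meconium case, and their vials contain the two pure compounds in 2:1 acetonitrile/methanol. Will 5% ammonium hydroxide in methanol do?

Yes, use it. That eluent is a problem with real meconium, whose interferences come off alongside the analytes. There you would collect EtS with ammonia in acetonitrile, wash with 1% formic acid in methanol and collect EtG at 3%. Your vials hold only pure compounds, so those steps have nothing to remove. Have the students condition, load, wash with methanol and elute both together with 1 mL of your eluent, freshly made. After evaporation and reconstitution, they should compare responses with an equivalent unextracted standard and expect nearly complete recovery.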